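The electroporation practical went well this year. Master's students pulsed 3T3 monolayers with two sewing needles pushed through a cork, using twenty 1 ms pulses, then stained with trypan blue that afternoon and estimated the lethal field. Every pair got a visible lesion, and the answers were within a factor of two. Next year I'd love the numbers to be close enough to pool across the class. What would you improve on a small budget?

I'd replace the corks first, since differences in needle spacing and tilt probably cause much of your scatter.

- Glue blunt needles through two stacked pieces of perfboard that rest on the well rim, with the tips touching the bottom. Have students measure the spacing with callipers.
- Millisecond pulses can coat a thin cathode with bubbles that distort the field. This varies between setups, so watch a trial run. If it bubbles, try a 1.2 mm cathode and 0.5 mm anode, with centres 2.2 mm apart.
- Seed all plates from one suspension, and standardize buffer volume, pulse rate and staining delay, say two hours, because resealing changes what stains.
- Check the delivered voltage with a borrowed oscilloscope.
- Photograph lesions with a scale, measure their radius from the anode centre in ImageJ, perpendicular to the needle pair, and convert to field using one shared spreadsheet for your geometry.
- Give each pair three wells and an unpulsed control with needles inserted.

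Have everyone measure the same photograph first. If their answers differ, agree on an edge rule before pooling.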